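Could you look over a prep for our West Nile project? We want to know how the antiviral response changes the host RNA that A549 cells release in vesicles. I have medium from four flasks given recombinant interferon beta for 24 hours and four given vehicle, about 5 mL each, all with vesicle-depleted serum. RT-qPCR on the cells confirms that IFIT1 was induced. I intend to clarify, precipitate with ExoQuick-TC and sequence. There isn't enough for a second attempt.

Your plan is suitable as it stands. My one question for a West Nile project is whether the medium contains virus. When it does, virions come down with the vesicles and put extra RNA into one side of the comparison, which is the reason to heat with RNase A beforehand. Your flasks were stimulated with interferon, so there are no virions to remove. An hour at 56°C would only put scarce cargo at risk.

Process all eight samples together, starting from equal volumes. Spin out cells and debris in the cold, transfer the supernatants, and add ExoQuick-TC at the recommended ratio. After collecting the pellets, aspirate carefully and lyse them immediately in a guanidinium-based reagent. Check yield with an assay sensitive enough for low RNA inputs, and make the libraries in one batch.

If you can spare a little material before lysis, blot it for vesicle markers. Look at viability in both groups as well, since dying cells shed RNA. Then run the standard interferon-versus-vehicle comparison, bearing in mind that the pellets contain several kinds of vesicle and some other precipitated material.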